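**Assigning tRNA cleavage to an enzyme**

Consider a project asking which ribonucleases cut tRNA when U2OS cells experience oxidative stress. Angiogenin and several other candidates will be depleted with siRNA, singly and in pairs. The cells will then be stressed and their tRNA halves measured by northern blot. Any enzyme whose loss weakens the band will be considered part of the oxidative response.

The inducing agent determines what such a screen can discover. Arsenite-induced cleavage in U2OS cells is unaffected by the antioxidant N-acetylcysteine (NAC), so its enzymes would belong to a response that probably does not require oxidation. Peroxide alone leaves little or no band for a knockdown to weaken. Menadione gives the strongest signal of the three, and NAC eliminates it.

Published results are mixed across laboratories, which makes a preliminary blot necessary. Expose control-transfected cells for 2 hours to vehicle, 100 µM menadione, 500 µM sodium arsenite or 1 mM hydrogen peroxide, in the presence and absence of 5 mM NAC. Measure survival and 5′ tRNA-Gly-GCC halves. Should the cells die or respond differently, vary dose and duration and select the agent from those data.

Also pair menadione with a non-thiol antioxidant, avoiding ascorbate because that mixture generates peroxide. The enzymes can be assigned to oxidation-driven cleavage only if this second antioxidant blocks it too. With the pattern confirmed in living cells, challenge every knockdown with 100 µM menadione for 2 hours.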